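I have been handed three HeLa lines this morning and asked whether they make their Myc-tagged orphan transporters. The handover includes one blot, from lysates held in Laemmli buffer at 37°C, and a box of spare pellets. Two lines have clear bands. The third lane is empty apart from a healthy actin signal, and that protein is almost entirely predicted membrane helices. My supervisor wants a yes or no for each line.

Most people would resequence the construct first, but that cannot tell me whether warming hid the protein. Even 37°C might aggregate something this hydrophobic while sparing actin and the other transporters. I'll digest a spare pellet with DNase I, mix it 1:1 with room-temperature 2× Laemmli, and split it between the bench and 37°C for 45 minutes. Then I'll blot equal loads beside similarly handled untagged cells and expose generously. Support for this remedy is slim, so I want that direct comparison. Meanwhile, line three is "unconfirmed", and other troubleshooting waits.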